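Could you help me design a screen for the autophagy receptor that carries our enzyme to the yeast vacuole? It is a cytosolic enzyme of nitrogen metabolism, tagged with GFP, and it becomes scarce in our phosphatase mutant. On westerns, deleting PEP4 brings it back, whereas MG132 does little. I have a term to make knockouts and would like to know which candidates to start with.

Before making knockouts, image the rescued strain with CMAC to see whether the enzyme accumulates inside vacuoles. Deleting PEP4 can restore abundance indirectly, perhaps through nutrient signaling, though that mechanism is untested. There may be no receptor to find.

In the phosphatase mutant retaining Pep4, look for luminal fluorescence and free GFP near 27 kDa, a band that should fade without Pep4. Also compare mobility across strains, with and without phosphatase treatment, because lost phosphorylation suggests an upstream change.

Screen if you see vacuolar accumulation and Pep4-dependent GFP release. Cytoplasmic rescue leaves the destination unknown.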